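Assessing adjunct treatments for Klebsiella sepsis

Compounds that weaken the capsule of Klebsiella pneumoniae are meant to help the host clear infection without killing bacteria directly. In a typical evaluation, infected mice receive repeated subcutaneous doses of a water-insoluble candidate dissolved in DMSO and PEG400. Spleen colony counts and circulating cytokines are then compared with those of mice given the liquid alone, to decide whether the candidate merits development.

Bacterial counts and cytokines respond to solvents as well as drugs. Ordinary PEG400 strengths inhibit Pseudomonas, and 5% DMSO with 40% PEG400 can lessen organ burden and inflammation far from the injection. A matched control cannot reveal benefit once the solvent has removed the room for improvement.

Biological inactivity therefore outranks solubility. Start with aqueous hydroxypropyl-β-cyclodextrin at 10–20% w/v. Because the evidence may not transfer to Klebsiella, test each vehicle in growth curves and against saline in identically dosed, infected animals. Require effects much smaller than the drug's expected one, and include both controls thereafter.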